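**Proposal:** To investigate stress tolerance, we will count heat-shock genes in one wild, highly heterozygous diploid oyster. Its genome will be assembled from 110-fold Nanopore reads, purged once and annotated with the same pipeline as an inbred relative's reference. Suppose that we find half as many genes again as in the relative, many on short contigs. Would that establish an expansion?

**Review:** Differences in annotation would normally be my first doubt, but you use one pipeline for both.

However, only one side of this comparison is built from two substantially different versions of itself. Reconstruction can list such versions as separate items and fracture their surroundings. A later filter may miss some items and restores none of the context.

Your extra genes could therefore be alleles, inflating the count, while short contigs deny you the flanking sequence needed to tell.

Check BUSCO duplication and contiguity. If either is poor, align reads to the complete draft, remove those assigned to purge_dups haplotigs, and reassemble from scratch. Repeat with recalibrated cutoffs until no more are found. This approach comes from tunicates, so confirm that it improves on your single purge. Count genes in the round that best reconciles contiguity with low duplication and keeps its completeness, which may precede the last. Map the unfiltered reads back, where true extra copies should generally show full depth.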